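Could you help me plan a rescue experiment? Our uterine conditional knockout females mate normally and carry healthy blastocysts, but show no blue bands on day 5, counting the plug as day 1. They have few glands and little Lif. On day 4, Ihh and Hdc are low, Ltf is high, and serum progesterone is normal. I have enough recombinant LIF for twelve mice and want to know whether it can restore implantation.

Your markers suggest a weak progesterone response, which can postpone receptivity. LIF needs a primed uterus, so the customary day 4 dose could fail in mice that would respond a day later.

1. Before using any protein, compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. Treat when the mutants best match those controls. If the progesterone targets never recover, waiting is unlikely to help.
2. For a one-day lag, inject 50 µg LIF intraperitoneally at 09:00 on day 5. On day 6, give blue dye and confirm attachment by COX2 staining. Collect vehicle-treated mutants alongside, since some may implant unaided.
3. Compare Bmp2 and Wnt4 in day 7 rescued mutants and day 6 controls.
4. If decidualization is poor, extend priming by inducing diapause in both genotypes. Ovariectomize on the morning of day 4 and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, add 25 ng estradiol subcutaneously and 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13.

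This timing rests on one mutant line, so let your own markers decide.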